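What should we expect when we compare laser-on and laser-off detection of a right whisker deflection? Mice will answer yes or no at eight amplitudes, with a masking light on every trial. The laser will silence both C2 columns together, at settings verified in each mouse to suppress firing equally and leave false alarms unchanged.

Most people would worry about mice seeing the laser, but your mask covers that. A subtler concern is one intervention doing two jobs, as when a polymerase mutation meant to stop RNA cap binding also breaks a host contact, which probably helps explain its faster movement. Silencing one cortex can similarly add a bias, toward "no" contralaterally and "yes" ipsilaterally, inflating the apparent sensory loss. Reports vary, so each preparation needs checking.

That bias arises from one-sided treatment, though. You silence both sides, and verifying unchanged false alarms already supplies the check. Make your ordinary comparison and read any loss of slope as lost sensitivity. Expect it to be modest, with perhaps little movement in threshold.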